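A contact between two chromosomes that occurs in under one percent of cells looks safe to ignore. Yet there are so many of these contacts that a genome model built without them puts chromosomes at the wrong depths in the nucleus, even while their internal folding looks convincing.

Neuroscientists can be misled by a visibility threshold. They mark experimentally silenced neurons with a fluorescent protein, but the silencing enzyme acts at expression levels too low to give a glow. Some silenced synapses are consequently classed as working controls. Each threshold puts the faintest true cases into the wrong category, where only an independent measurement will expose them.

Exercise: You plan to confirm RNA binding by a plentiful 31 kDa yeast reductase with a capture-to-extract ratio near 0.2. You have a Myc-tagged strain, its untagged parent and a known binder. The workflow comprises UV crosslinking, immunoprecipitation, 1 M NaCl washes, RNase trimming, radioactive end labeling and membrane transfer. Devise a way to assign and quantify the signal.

Solution: Assignment needs a criterion, and one based on the majority will misclassify any real minority that differs. Here "runs at 31 kDa" would act as the threshold, and "co-purifying protein" as the wrong category. A minor reductase form that binds well but migrates elsewhere would land there, giving a false negative. How often this occurs is unknown.

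The independent measurement is a Myc blot of the membrane already imaged for radioactivity. Include long exposures, match bands throughout each lane, and require both signals to be missing from the parent strain. Divide each species' background-subtracted label by its own unsaturated Myc signal. For a form comprising 5% of recovered protein, using total Myc would understate labeling twentyfold.

Do not infer that a blank main band cannot bind, as radioactivity also depends on labeling efficiency. Do not infer that a form seen without UV was present in cells, either. Before reporting a subpopulation, especially a faster one, rule out cleavage by testing whether it accumulates in standing lysate or declines with protease inhibitors.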